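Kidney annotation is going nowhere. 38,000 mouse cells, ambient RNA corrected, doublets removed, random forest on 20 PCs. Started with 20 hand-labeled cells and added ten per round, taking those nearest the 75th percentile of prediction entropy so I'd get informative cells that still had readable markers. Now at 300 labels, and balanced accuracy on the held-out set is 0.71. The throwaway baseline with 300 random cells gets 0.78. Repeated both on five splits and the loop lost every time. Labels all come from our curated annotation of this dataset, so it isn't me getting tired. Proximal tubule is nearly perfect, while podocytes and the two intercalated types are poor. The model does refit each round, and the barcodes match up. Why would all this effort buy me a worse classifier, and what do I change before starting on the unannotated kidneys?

My best bet is the 75th percentile rule. It sounds like a safe compromise, but it can do worse than random. Random sampling covers the whole population and puts a quarter of its labels in the most uncertain quartile, while your narrow window gives up that coverage and skips the hardest cells every round. That probably starves the rare types, since in a kidney the window can still be mostly proximal tubule. Twenty starting cells may also have missed some types, and a forest can confidently misclassify a type it has never seen.

Your doublets are already removed, so take the ten highest-entropy cells each round and reject suspicious ones individually. Count labels per type in the loop and random sets, then see where podocytes and intercalated cells rank in entropy. If they sit above your window, the new rule should reach them. If they sit below it, they need seeding. I would seed anyway, starting with three to five cells per marker-defined cluster, using balanced class weights, and building toward 20 to 30 labels per rare type.

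If those types already have plenty of labels, suspect the features, since 20 PCs may blur the two intercalated types. Try 30 to 50, or add Nphs1, Nphs2, Slc4a1 and Slc26a4 directly.

Replay these changes on your five splits using the curated labels, comparing per-type recall against random and cluster-stratified sampling. If the loop cannot beat stratified sampling, drop it.

For the new kidneys, train on all 38,000 curated cells or transfer their labels with Seurat or scANVI, and save hand labeling for the most uncertain cells and unfamiliar clusters.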